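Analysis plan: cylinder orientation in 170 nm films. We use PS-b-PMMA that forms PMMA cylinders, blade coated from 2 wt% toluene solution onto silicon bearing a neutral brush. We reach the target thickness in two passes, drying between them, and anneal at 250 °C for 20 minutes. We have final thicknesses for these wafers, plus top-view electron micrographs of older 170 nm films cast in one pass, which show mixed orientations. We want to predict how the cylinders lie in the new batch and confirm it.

The natural first move is to assign the new wafers the orientation of the older films, since polymer, thickness and anneal all match. That assumes solvent and heat erase the boundary between coats before it matters. Blade coating can leave the first coat largely intact, however, and each layer apparently microphase-separates before the two mix. The new domains slow diffusion further, so an orientation selected early can survive the whole anneal. We will therefore base our prediction on an 85 nm layer.

1. We will measure thickness after each pass on a fresh wafer. Roughly additive thicknesses indicate that the first coat survives. If much of it dissolves, we expect a weaker layering effect. To preserve it in later batches, we would adjust solvent, concentration and blade speed.

2. We will anneal a single 85 nm coat on the same brush and determine its orientation. This is the central measurement. If its cylinders stand vertically, we predict that both layers will order vertically, register and fuse, despite the mixed orientations in the older films.

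3. We will prepare two-pass films alongside fresh one-pass 170 nm controls, and quench them below the glass transition after about 5, 60, 300 and 1200 seconds at 250 °C. Differences that disappear will be classed as transient. Those that remain will suggest kinetic trapping.

4. We will infiltrate the PMMA with metal oxide, remove the polymer and image cross-sections, recording orientation in each half and continuity across the middle. Top views cannot supply this information. A missing seam will not count against a layering effect, because domains can fuse after their orientation is set.

The evidence for this behavior is qualitative, and separate early ordering is inferred. A buried boundary also differs from a substrate or free surface, so the prediction remains provisional until we see the cross-sections.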